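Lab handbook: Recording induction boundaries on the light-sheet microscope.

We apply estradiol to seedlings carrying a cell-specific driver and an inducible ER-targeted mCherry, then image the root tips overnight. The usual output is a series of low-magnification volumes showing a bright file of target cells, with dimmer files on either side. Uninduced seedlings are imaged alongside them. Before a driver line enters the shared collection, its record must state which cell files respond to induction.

Dim flanking files can appear because the construct also yields free mCherry, which crosses plasmodesmata. Uninduced controls cannot reveal this.

1. Take thin, highly magnified confocal sections through the dim nuclei, because overview volumes blur compartments.
2. Expose for the dim cells, since settings suited to bright cells hide their pattern.
3. Record files with an ER network and dark nuclei as induced, allowing for protein inherited through division.
4. Record files with only nuclear and cytoplasmic signal as probable recipients, because free protein moves. Weak induction there is not excluded.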